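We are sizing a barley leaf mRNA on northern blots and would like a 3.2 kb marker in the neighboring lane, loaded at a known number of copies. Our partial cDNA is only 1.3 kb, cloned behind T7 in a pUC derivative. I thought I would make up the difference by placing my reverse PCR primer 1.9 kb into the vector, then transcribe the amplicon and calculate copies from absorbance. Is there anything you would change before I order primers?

I would get the extra length from barley DNA. Your proposed amplicon probably includes the pUC replication origin, and T7 polymerase can quit there about half the time. A clean PCR product still carries that sequence. You could end up with two marker bands and an overestimate of full-length copies.

On your map, count downstream from the transcription start to the first base of the origin. If that distance is under 3.2 kb, this clone is too short for the job. Amplify an origin-free 3.2 kb stretch from a longer cDNA or genomic DNA, putting the T7 promoter on the forward primer. Include your probe's target if the marker must hybridize. Alternatively, enlarge the existing insert until your reverse primer can sit ahead of the origin. Make sure only one T7 promoter remains.

How strongly your particular vector stops the enzyme is uncertain, and plant DNA may contain stops too. Inspect a small DNase-treated reaction on a denaturing gel before converting absorbance to copies. If you must keep the original design, excise the full-length RNA and quantify it after recovery.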